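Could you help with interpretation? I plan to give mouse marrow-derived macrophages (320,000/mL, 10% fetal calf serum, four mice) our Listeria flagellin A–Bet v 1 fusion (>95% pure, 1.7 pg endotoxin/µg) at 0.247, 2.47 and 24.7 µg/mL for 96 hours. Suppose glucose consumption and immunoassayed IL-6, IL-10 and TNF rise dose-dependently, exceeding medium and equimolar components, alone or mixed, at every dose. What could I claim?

Residual endotoxin deserves a calculation, because it can raise glucose consumption and all three cytokines, and serum helps macrophages detect it. At 1.7 pg/µg, the three doses deliver about 0.42, 4.2 and 42 pg/mL. Marrow-derived macrophages generally need roughly tens to hundreds of pg/mL for appreciable cytokine release, with strong responses nearer the ng/mL range. A small contribution at the top dose is possible, but the fusion also outperforms its controls at the lowest dose, where endotoxin is well below that range. Contamination is therefore an unlikely explanation for the pattern.

The 96-hour exposure affects how the readouts should be described. Glucose loss and cytokine concentrations reflect the whole culture over time, so better survival or proliferation could contribute alongside greater activity per cell. Differences in cell number could matter for a modest glucose increase, but would hardly explain cytokines rising well above a normally low baseline. They would not undo the conclusion that the cultures were stimulated.

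The supported claim is that the fusion dose-dependently activates mouse marrow-derived macrophages in vitro, increasing glucose consumption and secretion of both pro-inflammatory IL-6 and TNF and regulatory IL-10. Because it exceeds the equimolar mixture as well as each component, the enhancement is attributable to the fused form, beyond the mere presence of both proteins. The experiment leaves open whether fusion acts through altered uptake, aggregation or receptor engagement. The glucose result is consistent with increased glycolysis, although a per-cell metabolic shift would need cell counts and lactate or flux measurements, and IL-10 release alone would not establish benefit in allergy.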